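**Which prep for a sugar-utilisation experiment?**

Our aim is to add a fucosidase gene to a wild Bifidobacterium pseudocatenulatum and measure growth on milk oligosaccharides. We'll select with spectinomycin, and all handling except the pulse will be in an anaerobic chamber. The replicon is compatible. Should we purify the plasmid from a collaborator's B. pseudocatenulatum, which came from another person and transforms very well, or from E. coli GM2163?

**Best answer**

Oxygen is everyone's first suspect with these organisms, but your chamber covers that.

The weak link is judging a supplier of DNA by how well it receives DNA. Acceptance depends on a cell's own defences, whereas the fate of its DNA elsewhere depends on the marks it adds and how the next cell reads them. Unfamiliar marks may protect nothing and can themselves trigger cutting.

Your collaborator's strain may methylate quite different sites from yours. Its plasmid would then remain open to your strain's restriction enzymes, and probably to any that target those methylated sites as well. You could get so few colonies that you abandon a sound construct.

Go with GM2163, which is dam⁻ dcm⁻. Methylation from another strain, even within the species, can give worse results than unmethylated DNA, although the size of the penalty is poorly known. Verify the construct in your cloning strain, retransform it into GM2163, and use 0.5–1.5 µg of that preparation per 100 µL of cells. Reserve Bifidobacterium donors for cases where they derive from your recipient, or where methylome data or a side-by-side transformation establish that they are compatible.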